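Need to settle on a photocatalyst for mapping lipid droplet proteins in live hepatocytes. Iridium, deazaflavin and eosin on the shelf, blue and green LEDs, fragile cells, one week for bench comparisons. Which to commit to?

Commit to deazaflavin with blue light and a diazirine probe, provided you can direct it to droplets. It is small and metal-free, and the short-lived carbene keeps labelling local, which matters with the ER so close. Plan on a targeting group, such as a HaloTag ligand paired with tagged PLIN2, or a neutral lipophilic anchor if your cells won't tolerate transfection.

Iridium has the better-established chemistry, but cationic complexes tend to collect in mitochondria and can be phototoxic. It is the fallback if deazaflavin localises well but labels too weakly. Eosin with green light is worth trying if blue light alone harms the cells, though its labelling is more diffuse and its singlet oxygen can oxidise lipids. If you first compare them without cells, run deazaflavin in PBS with only stock carryover of DMSO (about 2%), even if the iridium needs more. Under light it oxidises DMSO and decomposes faster, so a DMSO-rich mix can understate its activity.

Spend two days on localisation and tolerance, starting with 1, 3 and 10 µM catalyst and 2, 5 and 10 minutes of light. Use a far-red droplet stain to avoid catalyst fluorescence. Then give two days to labelling with 100 to 250 µM diazirine-alkyne, including dark, catalyst-free and untargeted controls, and repeat the best condition on day five. Irradiate in HBSS, since riboflavin in medium is itself a photosensitiser.

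Go ahead if PLIN2 or PLIN3 is enriched over calnexin and TOM20, with viability close to untreated cells. Use a fluorescent azide for the first gels, because hepatocytes' endogenous biotinylated proteins dominate streptavidin blots.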